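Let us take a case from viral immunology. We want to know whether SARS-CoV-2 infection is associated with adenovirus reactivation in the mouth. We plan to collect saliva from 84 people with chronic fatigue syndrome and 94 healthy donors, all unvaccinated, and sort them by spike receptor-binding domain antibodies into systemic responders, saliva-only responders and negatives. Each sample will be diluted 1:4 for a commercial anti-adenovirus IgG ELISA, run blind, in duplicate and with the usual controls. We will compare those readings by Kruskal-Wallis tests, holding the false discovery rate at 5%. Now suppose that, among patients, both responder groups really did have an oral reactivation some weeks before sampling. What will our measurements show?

Let's follow the reactivation through to the plate. Nearly all adults have adenovirus memory, so renewed antigen should boost IgG within a week or two, and that rise should last for weeks to months. Sampling some weeks later suits an antibody assay, even if viral shedding has ended.

We might worry that salivary IgG mostly leaks in from blood through the gums. It does, but would that hide our effect? A recall response can raise both circulating and locally produced IgG, and either route increases what reaches the well. Leakage limits what we can say about where the response arose, but it gives us no reason to expect the rise to vanish.

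Next we have concentration. Saliva contains very roughly a thousandth as much IgG as serum, which is why a dilution as small as 1:4 makes sense. We should compare quantitative readings within the assay's working range and disregard serum positivity cut-offs. Flow and gum health will add severalfold scatter between people, and IgG-rich samples may be somewhat more likely to qualify as saliva-only responders. Measuring total IgG would size that contribution. To cancel a real boost, however, responders would need systematically more dilute saliva, and nothing here suggests that.

So we expect higher anti-adenovirus IgG in both patient responder groups than in antibody-negative patients, with overlapping distributions. If healthy responders had no reactivation, the patient responders should exceed them too. A substantial boost should give a significant Kruskal-Wallis result, with corrected pairwise comparisons locating the differences, although a small subgroup could miss the threshold. That is the pattern our supposition predicts. To argue backwards from it to specifically oral reactivation, we would want paired serum and evidence of viral DNA in earlier saliva samples.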